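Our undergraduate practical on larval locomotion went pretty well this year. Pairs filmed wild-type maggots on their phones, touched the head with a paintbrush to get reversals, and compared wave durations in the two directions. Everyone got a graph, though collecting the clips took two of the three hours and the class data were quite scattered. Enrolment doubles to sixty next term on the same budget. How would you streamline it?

I'd standardise the filming and have each pair collect less, then pool the results. Thirty pairs with three larvae each gives you ninety animals, which is plenty.

Beforehand, set up a timed egg lay about four days ahead at 25°C, and pour plain 2% agar plates. Just before class, rinse feeding third instars and share them out on damp paper. Give each pair a room-temperature plate on black card and a box with a camera hole as a phone stand. Filming at 60 frames per second with focus locked is enough.

A touch usually gives only a wave or two. For longer backward bouts, tie one filament of dental floss snugly around the thorax and leave it on as a sustained stimulus. Pilot it first, as tying may be too fiddly for students. Speed may differ from natural reversals, so label these waves constriction-induced and pool them separately.

If you keep the brush, demonstrate the head touch, since a light stroke often gives only a turn. Each larva gets a minute to settle and thirty seconds of filmed forward crawling, followed by either a minute's filming with the tie on or up to five touches, fifteen seconds apart, in the same clip. Stop filming at forty minutes and hand backup clips to anyone short of data.

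Much of the scatter is probably scoring, so have everyone time the same example first and agree where a wave starts and ends. Pairs then time up to three waves per direction and enter each larva's means in a shared spreadsheet. Plot the paired differences, which removes much of the variation between animals.

If space or demonstrators are tight, run two groups, with one scoring this year's best clips while the other films.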